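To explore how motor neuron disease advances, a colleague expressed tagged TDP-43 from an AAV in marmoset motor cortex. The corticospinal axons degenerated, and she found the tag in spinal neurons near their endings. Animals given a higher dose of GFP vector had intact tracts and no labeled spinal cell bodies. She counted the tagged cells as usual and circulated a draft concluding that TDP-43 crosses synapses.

Withhold that conclusion until GFP vector has been tested together with the damaging TDP-43 dose. Match capsid, promoter, timing and total particles to a GFP-only group. A leading alternative is that disintegrating terminals released vector, letting spinal neurons make TDP-43 themselves. GFP confined to healthy tracts counts for nothing against this, however high the dose. Spinal GFP appearing only with degeneration would mark the spread as nonspecific. Since vector release is inferred and unproven, also check the stored spinal sections for transgene RNA in the tagged cells.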